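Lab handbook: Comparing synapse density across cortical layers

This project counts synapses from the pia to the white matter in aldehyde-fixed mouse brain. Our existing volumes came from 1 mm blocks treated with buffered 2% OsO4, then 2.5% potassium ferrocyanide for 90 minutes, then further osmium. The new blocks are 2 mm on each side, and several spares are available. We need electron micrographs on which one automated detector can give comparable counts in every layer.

Settle the ferrocyanide time before staining the study blocks, because uneven contrast can masquerade as a difference in synapse density. Ninety minutes can leave gradients at 2 mm. Yet this bath can also strip osmium from the outside inward, and very long exposure at room temperature can disintegrate tissue, so do not simply scale it like osmium.

1. Look for a validated protocol matching the tissue and size, and follow all of it. For 2 mm brain blocks, 17–22 hours at room temperature followed by more osmium can work well. The later osmium is part of that recipe. If nothing fits, continue below.
2. Osmicate the spares. Estimate the time with t₂ = t₁(x₂/x₁)², where x is depth, using about 22 hours for a 4 mm punch as the reference. Split one to confirm penetration, since an unosmicated core would confound the test.
3. Give the others buffered 2.5% ferrocyanide at room temperature for, say, 1.5, 6, 12, 18 and 24 hours. A range is needed because labs disagree, for unknown reasons, about safety beyond roughly 12 hours.
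4. Keep all later processing identical, including osmium, so that differences reflect this bath alone.
5. If possible, X-ray one block about once a minute, secured in a sealed vial of the solution. Correct for illumination and bath background, and plot absorption against depth and time to follow metal loss. Record height too, since 2% shrinkage in each dimension raises density by about 6%.
6. Examine edge and core by electron microscopy. This is the deciding step, because X-ray density cannot establish membrane contrast. Pale rims, pale zones around vessels or crumbling suggest overexposure. Faint central membranes suggest too little time.
7. Adopt the shortest bath that shows synapses clearly throughout the counting region. Only then stain the study blocks and train the detector.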